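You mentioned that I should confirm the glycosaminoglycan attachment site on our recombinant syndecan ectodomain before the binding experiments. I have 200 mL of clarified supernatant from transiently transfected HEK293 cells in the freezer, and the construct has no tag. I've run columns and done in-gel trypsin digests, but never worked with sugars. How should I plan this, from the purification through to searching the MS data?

I'd purify by anion exchange, trim the chains enzymatically, and identify the peptides carrying the leftover sugar stubs. Syndecans can carry both heparan and chondroitin sulfate, so cover both, starting with 50 mL.

- Load onto Q or DEAE at pH 7.5, wash with 0.3 M NaCl, and elute with 1.5 M. Expect a smear on gels, so digest in solution.
- Desalt and treat with Benzonase (two hours, 37 °C, pH 8, 2 mM MgCl2), since nucleic acids co-purify and can inhibit chondroitinase.
- Reduce, alkylate and trypsinise 20 to 50 µg. Check the sequence first, adding Glu-C if candidate Ser-Gly peptides exceed about 30 residues.
- Recapture the glycopeptides on Q and desalt by gel filtration, since intact chains bind C18 poorly.
- Split into heparinases I, II and III (pH 7, 2 mM calcium), chondroitinase ABC (pH 8), both sequentially, and no enzyme. Use roughly 5 to 10 mIU each overnight at 37 °C, checking units because suppliers differ. Rising absorbance at 232 nm confirms activity, though not completion.
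- Clean up on C18 and run stepped HCD around 20, 30 and 40%.
- Search serine additions of 614.169 Da (tetrasaccharide, typical after heparinases) and 993.281 Da (hexasaccharide), allowing sulfate, phosphate and multiple stubs per peptide. Include 1372.392 Da (octasaccharide) and further 379.112 Da steps to catch incomplete digestion.

Syndecan sites often cluster, and HCD rarely distinguishes neighbouring serines, so save half of each digest for EThcD. If that remains ambiguous, make serine-to-alanine mutants, which also provide useful binding controls.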